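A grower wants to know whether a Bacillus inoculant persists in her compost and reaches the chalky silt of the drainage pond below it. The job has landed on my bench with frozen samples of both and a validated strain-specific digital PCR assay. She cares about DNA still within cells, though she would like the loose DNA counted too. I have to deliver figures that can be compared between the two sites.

One extraction for both materials could create a false difference. Beating compost along with its cells usually helps, whereas just 200 mg of silt may cost more DNA than the bacteria stuck to it supply. The pond could look nearly empty for that reason alone.

For silt, I'll suspend 200 mg in 800 µL of 0.12 M sodium phosphate at pH 8 with 50 mg of acid-washed polyvinylpolypyrrolidone, mixing gently for 5 minutes, chilling, and mixing for 5 more. I'll collect the supernatant after a slow spin (500×g, 10 minutes, 4 °C), then rewash and respin twice with 400 µL. A fast spin of the combined liquid (10,000×g, 30 minutes, 4 °C) leaves extracellular DNA above, ready to purify without lysis. Only the pellet enters the bead tube with lysis buffer.

For compost, I'll use 5-minute washes in phosphate-buffered saline, with 5 mM EDTA first and 0.125% trypsin second, followed by its inhibitor. After the same spins, the solids rejoin the cells for lysis.

Not every lab sees this pattern, and support in sediments is slim, so my own spikes must decide. Replicates of each material will stand for 15 minutes with gram-positive cells, gram-negative cells and free DNA, about 10^7 copies apiece, distinguishable from each other and the inoculant. Keeping buffers fixed, I'll compare pellet, solids and both by digital PCR of unique single-copy targets, testing inhibition by dilution.

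I get percent recovery by multiplying copies per µL of eluate by elution volume, dividing by copies added, and multiplying by 100. If the pellet beats the combination, those solids are left out or extracted on their own. Then I can fix elution volumes and dilutions.

Finally, I'll look for each spike in both fractions to measure carryover, and compare native 16S yields and profiles, since established bacteria are probably harder to dislodge.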